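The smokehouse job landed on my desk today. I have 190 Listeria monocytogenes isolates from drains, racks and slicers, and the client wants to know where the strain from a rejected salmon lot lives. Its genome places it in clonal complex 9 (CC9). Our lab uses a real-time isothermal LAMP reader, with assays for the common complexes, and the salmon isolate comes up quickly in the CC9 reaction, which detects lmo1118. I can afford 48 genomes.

My first thought was to sequence only what amplifies. But lmo1118 can be deleted in some members of a clone while their near-identical relatives keep it, and LAMP can no more detect an absent gene than PCR can. The salmon isolate's signal guarantees nothing about its relatives. I need evidence of a different identity before dropping anything.

I'll list the smokehouse's known complexes and run positive and negative controls for each assay at matched DNA input. Each time cutoff goes just after the early cluster of true positives. Later signals stay unassigned, since accepting a spurious one could throw away a match.

Then I'll keep the CC9 positives and take the negatives through the other assays, commonest complex first, removing only clear positives. Whatever remains gets a species check and reserved sequencing slots. Other slots go to CC9 positives across places and dates, plus a few exclusions as a check. If 48 is too few, I'll sample both candidate groups and call the rest unresolved. Genome-wide distance to the salmon isolate will decide the matches.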